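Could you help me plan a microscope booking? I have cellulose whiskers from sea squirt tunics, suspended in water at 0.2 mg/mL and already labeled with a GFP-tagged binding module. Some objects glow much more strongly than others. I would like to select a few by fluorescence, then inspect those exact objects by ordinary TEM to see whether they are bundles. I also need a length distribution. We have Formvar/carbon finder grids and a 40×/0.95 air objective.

Put the whiskers in 1% gelatin before they touch the grid. From plain water, they can shift and gather as the grid dries between instruments, creating the very bundles you are looking for. Predrying would cost you much of the fluorescence. Gelatin holds cellulose crystals apart and in position, preserves their glow and still lets TEM show them.

1. Dilute your stock a hundredfold and mix it 1:1 by mass with 2% gelatin.
2. Give it 15 minutes at 45 °C, then let it return to room temperature.
3. Load 5 µL, wait 2 minutes and blot.
4. Photograph your targets straight away, avoiding the bars and including grid letters.
5. Let the grid dry and revisit them by TEM. Skip washes and stains, which could dislodge them.

Support for this comes from only a little work on bacterial cellulose, so first confirm that your whiskers keep their arrangement across both images, and run gelatin alone as a blank. Measure lengths on a separate, negatively stained grid without gelatin, since embedded crystals may measure longer.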